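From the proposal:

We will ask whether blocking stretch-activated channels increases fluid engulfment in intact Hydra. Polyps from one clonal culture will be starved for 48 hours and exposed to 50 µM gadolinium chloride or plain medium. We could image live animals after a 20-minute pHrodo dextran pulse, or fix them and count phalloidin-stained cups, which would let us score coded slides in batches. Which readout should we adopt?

Review:

Batch scoring is attractive, but the second option observes an attempt and would be reported as an achievement. Whenever a demanding step still lies ahead, an early census includes cases that will never get through it. In pooled editing of essential bacterial genes, damaging variants can look tolerated soon after recovery and then drop out during growth, probably because spare enzyme capacity delays the harm.

Your cups are comparable to those early survivors, with closure around fluid still to come. Fixation removes any chance of seeing which succeed, so the slides could persuade you of an increase in engulfment that they cannot establish.

In intact Hydra, this dose produces markedly more cups and no detectable rise in filled macropinosomes after your proposed pulse. The evidence is slim enough to allow a modest change, and the discrepancy is unexplained. Choose the live assay, with 5 µg/ml pHrodo dextran. Wash, relax in 2% urethane and image at once. Budget both arms on the control vesicle yield, with at least three independent preparations of about ten animals per condition, and analyze animals as nested within preparations.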